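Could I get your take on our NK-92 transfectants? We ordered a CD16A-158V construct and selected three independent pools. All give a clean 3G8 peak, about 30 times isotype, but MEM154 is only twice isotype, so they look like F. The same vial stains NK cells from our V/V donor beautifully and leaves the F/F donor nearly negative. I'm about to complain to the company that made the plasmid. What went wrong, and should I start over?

Probably nothing went wrong with the plasmid, so hold the complaint and keep the pools. NK-92 cells expressing 158V can give just this pattern, a clean 3G8 peak with MEM154 barely above isotype. The probable reason is that transfectants carry far less receptor than blood NK cells. Your donors show that the antibody discriminates at their receptor density, but not that it could detect V on your pools, so the allele has to come from sequence.

1. The correct receptor at ordinary transfectant levels is likeliest. Three pools would behave alike because they share a promoter and selection scheme. If you need more, sort the brightest 5 to 10% with 3G8 and expand under selection.
2. Shedding or staining conditions may be lowering the signal further. Use healthy, unstimulated cells, wash out serum, omit Fc block and stain cold. Keep MEM154 and 3G8 in separate tubes because they can compete.
3. The plasmid could really encode F, through an ordering, synthesis or tube error. All three pools would inherit that, and it is the one result that calls for remaking them.

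First, send the actual plasmid prep you transfected for whole-plasmid sequencing, which is cheap and takes a day or two. Check residue 176 counting from the initiator methionine, which corresponds to mature position 158, and compare it with your order. To confirm what the cells express and exclude a tube error, sequence the transgene from the pools' cDNA. Include parental and no-RT controls, since NK-92 has its own FCGR3A genes.

Looking at 3G8 on the donor NK cells at the same settings will show roughly how much dimmer your pools are, but donor MEM154 to 3G8 ratios can't type them. For supporting evidence by flow, you would need sequence-verified V and F NK-92 transfectants, cultured alike and with similar 3G8 signal. Unless those separate reproducibly, weak MEM154 staining is uninformative.

If the sequence reads V, the weak stain doesn't contradict it, so freeze the pools and move on to a rituximab titration against Raji. If it reads F and your order specified V, request a replacement and keep these pools as your F comparators.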